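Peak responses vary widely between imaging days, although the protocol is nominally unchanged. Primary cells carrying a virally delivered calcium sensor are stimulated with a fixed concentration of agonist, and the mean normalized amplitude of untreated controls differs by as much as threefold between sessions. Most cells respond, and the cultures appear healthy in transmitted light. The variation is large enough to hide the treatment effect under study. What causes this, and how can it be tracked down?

My first suspect is variation in sensor expression and baseline fluorescence between preparations. Normalizing to baseline only cancels expression if background is properly subtracted, the resting sensor is much brighter than the cell's autofluorescence and resting calcium is constant. Heavily expressed sensor also buffers the response.

1. Check the baseline in existing data. Subtract background, then plot amplitude against resting fluorescence at matched settings, colored by day. Small responses with normal kinetics in dim cells suggest weak expression, because subtracting cell-free background leaves autofluorescence in the baseline. If the sensor supplies only a third of the baseline, ΔF/F0 falls threefold for the same calcium rise. Image untransduced cells to see whether this is plausible in your cultures, and if so, compare cells of similar brightness, well above that level. Small responses in bright cells suggest overexpression, raised resting calcium or detector saturation. Fix the virus lot, dose, days after transduction and acquisition settings.
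2. Agonist potency or delivery may vary, which matters most on the steep part of the dose-response curve. Use single-use aliquots and constant flow and bath volume, and check arrival with a fluorescent dye. Slower rises on weak days point toward delivery.
3. The cultures may differ in receptor expression despite looking healthy. Suspect this if amplitude follows the preparation rather than the session, even at similar sensor brightness, and standardize age, density, serum lot and time since feeding.
4. Bath conditions may drift. Measure temperature at the cells, check pH and keep the equilibration time constant.

The quickest test is to run control coverslips on several days with your usual dose, then a saturating dose after recovery, and finally about 5 µM ionomycin in calcium-containing buffer. If the ionomycin response relative to baseline varies in step with the agonist response, look at the sensor, background or resting calcium. If only the usual dose varies, suspect potency, delivery or sensitivity. If both agonist doses vary while ionomycin holds steady, suspect the cells' signaling capacity. Expressing responses as a fraction of the ionomycin rise, (F − F0)/(Fmax − F0), cancels steady autofluorescence and often removes much of the sensor-related variation.

Some variation will remain, so interleave treated and control coverslips from the same preparation in every session. Analyze log amplitudes with session as a blocking factor, counting preparations rather than cells as replicates. If your existing sessions included both groups, this may already reveal the effect.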